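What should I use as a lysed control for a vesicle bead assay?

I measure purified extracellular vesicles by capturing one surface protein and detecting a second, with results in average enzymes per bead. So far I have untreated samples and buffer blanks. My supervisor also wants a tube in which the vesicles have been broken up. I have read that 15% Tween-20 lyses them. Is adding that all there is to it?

Best answer: That tube could give your highest reading. Tween-20 at 15% can push the signal to between two and three times its untreated level. The likely explanation is that one vesicle becomes several pieces, each still holding both proteins and each countable. The signal falls only when pieces seldom hold both.

Long sonication is the better-supported choice. Divide a preparation into matched aliquots and add no detergent. Leave one alone and sonicate the other for about 20 minutes, keeping it cool. A quick burst is not a dependable substitute.

Run equal inputs with a blank, and work out (treated − blank)/(untreated − blank) from your enzymes-per-bead values. You want a result close to zero. Sonicators vary, so on the first occasion test 0, 5, 10, 20 and 30 minutes, and take the shortest time at which the curve flattens near the blank.

If you can, measure each protein separately too, since ruined epitopes would also silence the assay. The evidence here is narrow and fragmentation is an inference, so check the behavior with your own vesicles and antibodies.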